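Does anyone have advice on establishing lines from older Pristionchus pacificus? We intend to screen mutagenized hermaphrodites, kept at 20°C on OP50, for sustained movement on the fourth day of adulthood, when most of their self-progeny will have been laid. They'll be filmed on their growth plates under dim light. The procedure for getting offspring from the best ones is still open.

Best answer: Injury during scoring would be the standard concern, but filming them in place avoids it.

Your real constraint is asking for offspring at the tail of the reproductive period. Any screen that does so tends to keep the late breeders and drop the rest, regardless of merit. Your best movers could be among those dropped, so plan on supplying young males.

Also test a short FUdR treatment. In C. elegans, one day on this progeny-blocking drug as adulthood begins, followed by withdrawal, can yield more offspring from Day 4 matings than males alone do. Support is thin and there is no established explanation, so it may not transfer to Pristionchus.

The C. elegans recipe is 25 µM from 48 to 72 hours after egg preparation at 23°C. Match the stage instead of the clock, treating from late J4 into young adulthood, then washing onto seeded, drug-free plates. At your selection age, compare pulsed and unpulsed wild type, each with and without males. Adopt pulse plus mating if it improves viable offspring per animal and the fraction that breed.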